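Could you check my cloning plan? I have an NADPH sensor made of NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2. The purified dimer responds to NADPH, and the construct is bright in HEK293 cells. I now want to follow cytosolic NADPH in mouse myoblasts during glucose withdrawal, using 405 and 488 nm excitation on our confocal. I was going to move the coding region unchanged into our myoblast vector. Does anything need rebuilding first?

Move it over unchanged. A linker of that length becomes a concern when the fusion must be imported into mitochondria or chloroplasts, where it can prevent accumulation despite a targeting peptide. For those destinations you would start with 30 residues. You are measuring in the cytosol, so your sensor is made where it will work and needs no shortening.

1. Express the existing fusion and check that the myoblasts show diffuse cytosolic fluorescence, which is the pattern you want.
2. Make an inactive control with the same 45-residue linker by changing all four NTRC active-site cysteines to serines.
3. Image both constructs during glucose withdrawal, along with untreated cells kept on the microscope for the same time.
4. Finish each recording with full reduction by dithiothreitol and full oxidation by peroxide, washing between them, to calibrate the 405/488 nm ratio.

Those last treatments only set the range, since roGFP2 responds to them even in the inactive control. Your evidence of sensing will be a response to altered NADPH supply that the control lacks.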